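An extended shape in ion mobility mass spectrometry is easily credited to the protein alone. Yet when a disordered chain is drawn together by oppositely charged regions, buffer ions screen that attraction and let it spread.

Likewise, a dim well in an ornithine decarboxylase assay needn't contain product. Product is detected by pushing a dye out of a host molecule, but the solvent DMSO does this too, through sheer numbers. In both cases, a supporting ingredient is plentiful enough to make a feeble interaction count.

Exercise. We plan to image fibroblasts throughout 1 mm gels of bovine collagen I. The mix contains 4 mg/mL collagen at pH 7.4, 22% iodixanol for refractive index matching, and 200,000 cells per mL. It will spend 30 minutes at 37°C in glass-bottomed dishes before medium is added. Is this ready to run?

Solution. The optical additive outweighs the collagen more than fiftyfold. Like the ions or solvent above, it could upset weak associations, here those that build fibrils. It does: as little as 3% iodixanol can prevent gelation, which returns once it is removed. Adding medium would disperse these samples.

Omit iodixanol from the mix and cell suspension, and set for 30–60 minutes at 37°C. Then overlay with isotonic medium containing 22%, exchanging it two or three times, about an hour apart. Pilot this without cells to confirm that soaked gels stay intact. If iodixanol must be present during setting, use a covalently crosslinked resin.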